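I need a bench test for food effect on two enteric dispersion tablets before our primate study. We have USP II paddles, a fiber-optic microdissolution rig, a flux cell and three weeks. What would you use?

I'd use the USP II for fasted and fed tests, covering pH 5.0 to 6.0 on the fed side, then put samples through the flux cell. The paddles capture how whole tablets disintegrate and release. Flux matters because fed micelles can raise dissolved drug considerably without raising the free drug that drives absorption.

The main trap is testing FeSSIF-V2 only at its standard pH of 5.8. Fed cynomolgus intestine is about pH 5 to 6, and gastric emptying can take five hours. At the acidic end, an enteric polymer, especially HPMCAS-H, barely dissolves, so drug can crystallize in the wet matrix. Don't count on higher pH downstream to rescue it.

Run tablets for five hours in separate FeSSIF-V2 vessels at pH 5.0, 5.5, 5.8 and 6.0, otherwise identical, loading at least twice crystalline solubility. For fasted, use 250 mL of dilute HCl at pH 2 for 30 minutes, then add 250 mL of concentrate to give FaSSIF at pH 6.5. Add a fed run with 60 minutes in pH 5 gastric buffer first. Run triplicates at 37 °C and 75 rpm, checking the final pH. Sample at 5, 15, 30 and 60 minutes in intestinal medium, then hourly, centrifuge, and dilute immediately for HPLC. Check residues for crystals by XRPD or microscopy.

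Transfer uncentrifuged samples to the flux donor at about 30 and 120 minutes, and measure the initial appearance rate in a sink receiver. Use the fiber optics on the receiver side, where turbidity won't interfere, and check membrane integrity in fed medium first.

Spend week one on crystalline solubility in each medium and method checks, week two on both tablets with a crystalline control, and week three on remaining runs, flux and repeats. Favor the tablet with good fasted flux and a fed/fasted ratio nearest one across the range. If one stays near or below crystalline solubility at pH 5.0 to 5.5 while the control is unaffected by pH, food may lower and greatly delay exposure, especially if the residue contains crystals. Treat that as a ranking and check it in vivo, sampling to 48 hours, since it won't reproduce gastric emptying. If flux proves unreliable, compare dissolution AUCs divided by crystalline solubility in each medium. The microdissolution rig alone is better when material is scarce, but crushing tablets hides disintegration differences.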